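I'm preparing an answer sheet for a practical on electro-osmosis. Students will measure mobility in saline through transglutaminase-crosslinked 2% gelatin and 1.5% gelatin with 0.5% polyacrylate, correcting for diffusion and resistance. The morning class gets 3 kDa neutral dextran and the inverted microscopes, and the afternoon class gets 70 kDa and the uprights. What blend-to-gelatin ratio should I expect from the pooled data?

Pooling treats two different probes as reporters of one fluid speed. Inside a network, though, a molecule's size helps determine its route, and the effect can change with the network. Your classes could therefore disagree while both measure correctly, and a single answer would mark good work wrong.

The morning ratio may be near four and the afternoon ratio near twelve. Even in such dilute gels, the bigger dextran can be about 50% slower in gelatin and 50% faster with polyacrylate. Differing pores are the likely but unproven reason, and labs report mixed outcomes, so rehearse before printing those numbers. Run both dextrans, plus 10 kDa, in three channels of each gel. Pool only if the ratios agree within error. Otherwise, give an answer for each size and label it tracer mobility rather than fluid velocity.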